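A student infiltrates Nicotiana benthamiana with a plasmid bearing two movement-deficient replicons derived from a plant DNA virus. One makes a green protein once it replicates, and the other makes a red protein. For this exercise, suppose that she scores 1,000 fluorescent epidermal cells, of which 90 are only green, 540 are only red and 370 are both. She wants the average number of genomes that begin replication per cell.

**Does the 37% double-positive fraction settle the answer?**

No. Converting it with λ = 4 artanh(0.37) = 1.55 presumes equal founding, which a shared plasmid does not ensure. Skew makes doubles rarer, so this is a lower bound.

**What should she calculate?**

She should use all three counts. Green's mean is ln(1 + doubles/red-only) = 0.52, and red's is ln(1 + doubles/green-only) = 1.63. Together they give 2.15 founders per cell.

**How uneven was founding?**

Green supplied 0.52/2.15, or about 24% of founders, despite equal delivery.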